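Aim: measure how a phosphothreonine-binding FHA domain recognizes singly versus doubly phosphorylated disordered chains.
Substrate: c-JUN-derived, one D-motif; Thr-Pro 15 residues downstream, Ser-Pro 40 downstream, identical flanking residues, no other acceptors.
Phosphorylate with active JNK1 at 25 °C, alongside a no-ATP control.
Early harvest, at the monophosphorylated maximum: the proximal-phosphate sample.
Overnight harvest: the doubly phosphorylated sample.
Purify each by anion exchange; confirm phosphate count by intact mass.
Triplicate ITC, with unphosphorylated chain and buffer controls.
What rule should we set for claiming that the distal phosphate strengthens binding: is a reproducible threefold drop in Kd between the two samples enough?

A threefold drop in Kd could mean that the distal phosphate adds a contact or a favourable electrostatic interaction. It could also mean that the early sample contains less phosphothreonine than assumed. Intact mass counts phosphates without locating them, and two isomers with equal charge and identical flanking residues may well coelute on anion exchange.

Calling the early sample proximal assumes that JNK1 reaches the threonine first. Docking does not guarantee that order. A flexible chain can deliver either site to the active site, the nearer one is not necessarily better placed, and matching the flanks does not remove the kinase's preference between serine and threonine. Findings on the relative weight of acceptor identity and distance vary from lab to lab. The monophosphorylated maximum could therefore contain a substantial amount of chain modified only at the serine.

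FHA domains strongly favour phosphothreonine, so that isomer would be largely silent. If only a third of the early sample carried phosphothreonine, titrating it into the domain could give an apparent Kd about three times too high. The overnight sample, with every threonine modified, would seem to bind more tightly even if the distal phosphate did nothing. An abnormal fitted stoichiometry might give warning, but it is often poorly constrained for weak binding and is easily blamed on concentration error. Triplicates would reproduce the bias. Conversely, equal apparent affinities could conceal an inhibitory distal phosphate offset by the same impurity.

The existing controls cover dilution heats and binding without phosphate, and intact mass excludes substantial under- or overphosphorylation. None establishes position, so no fold threshold is sufficient yet.

Before ITC, digest the purified early sample with a protease that cuts between the sites and quantify each site's occupancy by LC-MS, using the unphosphorylated and doubly phosphorylated chains as references. If at least about 95% of the phosphate is on threonine, proceed, and accept a threefold drop whose confidence interval clearly excludes no change. Otherwise, make the proximal-only chain by ligation of a synthetic phosphothreonine peptide, keeping the distal serine, and apply that rule to the new comparison.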